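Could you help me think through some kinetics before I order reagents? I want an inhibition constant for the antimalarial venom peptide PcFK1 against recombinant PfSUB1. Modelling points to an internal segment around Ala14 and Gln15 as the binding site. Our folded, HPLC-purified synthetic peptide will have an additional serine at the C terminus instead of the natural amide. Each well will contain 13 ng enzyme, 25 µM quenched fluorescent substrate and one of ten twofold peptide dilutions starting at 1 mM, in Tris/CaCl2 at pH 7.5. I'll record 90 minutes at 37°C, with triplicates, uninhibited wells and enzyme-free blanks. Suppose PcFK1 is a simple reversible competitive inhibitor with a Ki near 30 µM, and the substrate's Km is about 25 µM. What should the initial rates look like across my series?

For competitive inhibition, the half-inhibitory concentration is Ki(1 + S/Km). With substrate at its Km, this is 60 µM, and the rate relative to uninhibited wells is 1/(1 + I/60), with I in µM.

The first concern is whether anything runs out. Assuming a 100 µl well, 13 ng of enzyme is roughly 2–3 nM, nearly a thousandfold below the lowest peptide concentration, so binding cannot deplete the inhibitor. Binding this weak should also equilibrate within the mixing time. Substrate is about ten thousandfold above enzyme, but an illustrative turnover of one per second would consume 10% in roughly 15–20 minutes. The full 90 minutes may therefore curve, which is handled by fitting the early slopes.

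The proposed binding segment might itself be cleaved. However, even at that same turnover, the enzyme could process only about 2–3 µM during the fitted interval, and much less in wells where peptide occupies few active sites. That is small beside the 60 µM midpoint, and a compact, disulphide-bonded peptide is likely to be cut more slowly.

The extra serine adds a residue and a terminal negative charge. To matter, it would have to disturb the fold or an important contact. Since the peptide is folded and the proposed site is internal, a large effect is unlikely, although the constant formally belongs to this analogue.

The initial rates should therefore trace an ordinary sigmoid against log concentration, with a Hill slope near one. At 1000, 500, 250, 125, 62.5, 31, 16, 7.8, 3.9 and 2 µM peptide, they should be about 6, 11, 19, 32, 49, 66, 79, 88, 94 and 97% of the uninhibited rate. The series brackets the midpoint well. Fitting blank-subtracted slopes from the first 10% of conversion should give an IC50 near 60 µM, which halves to a Ki near 30 µM.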